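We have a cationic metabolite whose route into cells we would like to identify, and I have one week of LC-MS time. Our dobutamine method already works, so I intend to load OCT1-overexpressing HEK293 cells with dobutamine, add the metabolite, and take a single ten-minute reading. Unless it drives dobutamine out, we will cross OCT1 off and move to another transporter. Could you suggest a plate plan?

Run a dobutamine efflux time course with empty-vector controls, and reserve instrument time for measuring the metabolite's own uptake. Failure to drive dobutamine out cannot exclude OCT1. In your cell system the substrate sumatriptan makes cells keep about twice as much dobutamine, probably by inhibiting its export, and you need to check whether your metabolite also slows release.

On the first plate, load with 1 µM dobutamine for an hour and rinse twice with 37 °C buffer. Add either buffer or 10 µM metabolite. Collect cells at zero, under a minute, and 2, 5 and 10 minutes, then divide treated contents by buffer contents. Values above one mean slower loss.

On the second, bring OCT1 and empty-vector cells to similar dobutamine levels and sample cells and buffer at 0 and 2 minutes, with and without metabolite. Faster release that depends on OCT1 supports transport, while slowing in both lines points elsewhere.

For any result other than OCT1-dependent acceleration, try direct metabolite uptake in both lines next, and keep OCT1 on your list until then.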